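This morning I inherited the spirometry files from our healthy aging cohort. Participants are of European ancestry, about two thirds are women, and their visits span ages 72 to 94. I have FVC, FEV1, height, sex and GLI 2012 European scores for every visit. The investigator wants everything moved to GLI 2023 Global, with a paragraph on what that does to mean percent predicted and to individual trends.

The usual shortcut is to treat Global as a midpoint of the old groups and say that Europeans gain, but a refitted model isn't confined by its predecessors. GLI 2023 used one weight per ancestry and sex across all ages, and Europeans still dominate the oldest data. Their larger volumes apparently prop up the end of the curve, just where my participants are.

First I'll run both equations over our ages and heights, separately for women and men, and mark the crossovers. For FVC, I expect about 78 for a 163 cm woman and 91 for a 177 cm man, with taller people crossing sooner. FEV1 should be less affected.

Next I'll convert each record: new percent predicted = old percent predicted × old prediction / new prediction. Visits beyond the crossover lose points. How many fall there matters most, and with so many elderly women our mean could drop.

For trends, I'll compute relative annual decline in predicted volume P as 100 × [P(age) − P(age + 1)] / P(age). The 2012 groups must agree, or my code is wrong. Between 65 and 95, Global's FVC decline should be roughly a third smaller in women and a quarter smaller in men. Someone tracking the old curve will thus slide downward in the new z score, which could look like disease.

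Then I'll rerun everything with GLI 2012 Other, which needs no ancestry assignment and retains the old trajectory. Societies recommend GLI 2023, so I'll present both if the conclusions disagree.

If I can obtain the reference counts, I'll also divide each group's weight × count by the sum across groups within each age band. Shares that shift with age would warn of confounding.

My paragraph needs to state the limits. The weighting explanation hasn't been confirmed by refitting, and these differences haven't been validated against clinical outcomes. With so few very old people behind either reference, I can't say which better represents healthy aging.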